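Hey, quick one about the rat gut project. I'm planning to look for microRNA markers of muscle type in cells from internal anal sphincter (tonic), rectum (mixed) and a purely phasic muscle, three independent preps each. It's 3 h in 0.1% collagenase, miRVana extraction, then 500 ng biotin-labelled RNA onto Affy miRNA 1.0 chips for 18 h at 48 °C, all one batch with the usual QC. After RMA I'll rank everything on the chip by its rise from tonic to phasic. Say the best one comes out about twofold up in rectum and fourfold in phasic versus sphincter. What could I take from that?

The obvious reading is that you have a microRNA whose abundance rises as the muscle becomes more phasic, which would make it a good candidate marker.

What could undo that is picking the winner from thousands of probe sets with only three preps per tissue, since something will come top even if nothing differs. The rectum value is less reassuring than it looks, because a probe selected for a chance low in sphincter and a chance high in phasic muscle will usually have its third group in between.

So how big a rise could chance supply? Fourfold is 2 log2 units. If the standard deviation between preps is roughly 0.3 to 0.4 log2 units, a difference between means has a standard error of about 0.3. The luckiest of several thousand probes lands three to four standard errors out, which is around twofold. Reaching fourfold would take about twice that scatter or one wild prep, and you would see either in the nine individual values.

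Hybridisation and normalisation are less likely explanations. A probe's affinity is the same for all three tissues, everything is in one batch, and RMA on chips that pass QC is unlikely to create a fourfold shift. Close family members can cross-hybridise, but that would affect which relative gets the credit more than whether the tissues differ.

With ordinary scatter and signal clear of background, the obvious reading holds. You would have a microRNA that is probably more abundant in your phasic muscle than in sphincter, and a sound candidate marker to take to qPCR in fresh preps. Expect the difference there to be less than perfectly reproduced, since winners tend to be flattered by selection, but expect it to point the same way.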